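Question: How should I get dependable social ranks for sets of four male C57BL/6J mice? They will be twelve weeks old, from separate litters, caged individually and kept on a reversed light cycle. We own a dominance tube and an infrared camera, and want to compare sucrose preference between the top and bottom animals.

Best answer: You want to measure a relationship between animals that don't yet have one. A brief contest can reveal an existing order, but probably involves too little interaction to create it. If your strangers meet only in the tube, winners may still be swapping after a week, and your sucrose comparison could rest on arbitrary labels.

Give them territorial experience first. After five to seven days alone, have every pair meet once in each male's home cage, for 30 to 60 minutes under dim red light. That makes twelve encounters over about six days. Time defensive behavior, since a male's share of it predicts low rank, whereas attacks and small weight differences are poor guides.

Then run two tube round robins daily for at least seven days. Labs report mixed results, so check that winners repeat more often than coin flips would, and require four round robins with unchanged ranks before offering sucrose.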